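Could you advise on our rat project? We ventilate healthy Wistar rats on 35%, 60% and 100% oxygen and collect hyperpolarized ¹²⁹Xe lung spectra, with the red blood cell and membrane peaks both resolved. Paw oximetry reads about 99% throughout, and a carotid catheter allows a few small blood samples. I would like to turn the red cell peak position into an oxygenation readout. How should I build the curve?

Build it against arterial oxygen pressure, sampled just before each spectrum. The human curve, which rises with saturation, would mislead you. In pigs the red cell shift falls with oxygenation and apparently continues past full saturation, losing roughly 2 ppm from 40% to 100% oxygen while the membrane peak holds still. Rats reportedly share that direction, but evidence is thin, so determine their slope yourself. Randomize the oxygen order, regress shift on pressure, and confirm that the gap between the two peaks changes, which a drifting gas reference cannot cause.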